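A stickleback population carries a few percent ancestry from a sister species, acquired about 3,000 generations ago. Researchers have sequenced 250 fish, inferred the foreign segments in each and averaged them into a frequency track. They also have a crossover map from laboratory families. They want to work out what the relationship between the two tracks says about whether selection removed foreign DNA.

After t generations at recombination rate r per base, tracts span about 1/(rt) bases. Detection probability d therefore falls as r rises. Ignoring false positives, observed frequency approaches d(r) × true frequency, however many fish are averaged. Even neutral ancestry can thus correlate negatively with recombination.

Because d depends on caller and threshold, vary both. Grid the resulting maps, separate scales with maximal overlap Haar wavelets, and correlate coefficients between maps before correlating them with r. Interpret only scales giving consistent answers, probably several megabases upward. Shared bias can still survive this check.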